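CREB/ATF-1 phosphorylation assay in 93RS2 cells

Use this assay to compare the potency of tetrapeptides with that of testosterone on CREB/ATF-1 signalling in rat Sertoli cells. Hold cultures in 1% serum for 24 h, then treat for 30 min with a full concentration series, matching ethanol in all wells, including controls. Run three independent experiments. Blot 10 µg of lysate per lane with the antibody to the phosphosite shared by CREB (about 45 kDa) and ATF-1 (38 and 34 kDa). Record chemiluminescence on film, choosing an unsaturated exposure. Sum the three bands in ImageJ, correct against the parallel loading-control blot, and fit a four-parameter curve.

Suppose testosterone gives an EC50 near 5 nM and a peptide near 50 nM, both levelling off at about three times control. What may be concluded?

The EC50 measures potency, while the plateau measures the largest response a compound produces under these conditions. Because the three bands carry the same phosphosite and are summed, both values describe combined CREB/ATF-1 phosphorylation. Thirty minutes allows little change in the amounts of these proteins, so a threefold rise can be read as increased phosphorylation, and matched ethanol accounts for the solvent.

Film has a narrow response range, which raises the question of whether the shared plateau is simply a detection ceiling. That would require the strongest bands to have exhausted the film's response, whereas the exposure was chosen to be unsaturated and the signals span only about threefold. Residual nonlinearity could alter the exact fold increase or move the midpoints somewhat. However, both curves cover the same intensities and would be distorted similarly, so it would not create a tenfold separation along the concentration axis.

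Fit each independent experiment separately and report the mean log EC50 and plateau with their confidence intervals. The potency ratio is 50 nM divided by 5 nM, and it refers to the cellular response, which depends on signal amplification as well as binding.

The peptide therefore stimulates CREB/ATF-1 phosphorylation in 93RS2 cells to about the same maximum as testosterone, behaving as a full agonist in this assay with roughly one tenth of the potency.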